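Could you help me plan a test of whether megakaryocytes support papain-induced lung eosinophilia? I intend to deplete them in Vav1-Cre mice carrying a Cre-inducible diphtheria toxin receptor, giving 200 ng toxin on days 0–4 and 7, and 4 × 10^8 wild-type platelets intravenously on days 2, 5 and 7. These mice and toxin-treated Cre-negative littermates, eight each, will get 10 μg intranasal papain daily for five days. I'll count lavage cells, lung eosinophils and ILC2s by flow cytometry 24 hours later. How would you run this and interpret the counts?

The Cre driver decides what this experiment can show. Vav1-Cre recombines in haematopoietic stem cells, so essentially every blood lineage will carry the toxin receptor, including eosinophils, ILC2s, T cells and alveolar macrophages. Six 200 ng doses will kill the cells you intend to count, along with their progenitors, and probably cause marrow failure and serious illness. Platelet transfusions won't replace those cells, and Cre-negative littermates escape the injury. You would expect low counts whether or not megakaryocytes matter.

Pf4-Cre is a much better choice, although it also recombines in some leukocytes. Pilot it without papain, confirming megakaryocyte loss in lung and marrow, adequate platelet replacement, and preserved eosinophils, ILC2s and macrophages. Then challenge during confirmed depletion, with saline groups for both genotypes and matched transfusions. Fewer eosinophils under those conditions would support a megakaryocyte contribution, and fewer ILC2s would suggest that it acts early in the response.

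Don't run the Vav1-Cre version, because its counts can't be attributed to megakaryocytes. Change the driver and validate the depletion first.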